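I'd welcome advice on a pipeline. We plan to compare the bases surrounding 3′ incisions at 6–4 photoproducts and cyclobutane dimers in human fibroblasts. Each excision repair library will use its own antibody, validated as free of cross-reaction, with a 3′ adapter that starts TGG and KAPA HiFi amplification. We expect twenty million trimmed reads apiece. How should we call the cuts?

Most people would ask first about mixing the two lesions, but your antibody validation covers that.

I'd look harder at the assumption that an enzyme used in preparation acts only where you intend. Given a passable imitation of its target, it can make something that you will misidentify. Crystallographers see this with peptides fused to the protein 14-3-3: a kinase probably phosphorylates a similar site in the linker, which then takes the peptide's place in the structure.

For you, the imitation is TGG within an excised fragment. Even without a ligated 3′ adapter, KAPA HiFi can amplify that fragment, probably because the primer anneals there. Your software will clip the TGG, leaving a cut that seems closer to the lesion and sits just before those bases. Both libraries could then show the same motif, and you would infer a common nuclease preference.

Add a step between alignment and cut calling. Take the three reference bases beyond each 3′ end, minding strand, and calculate TGG enrichment over chance for each library and read length. Watch 20–24 nucleotides particularly. If there is an excess, discard all reads followed by TGG, including long ones, and don't try to extend them. Exclude the same sites from your background, so that the filter doesn't make TGG look disfavored.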